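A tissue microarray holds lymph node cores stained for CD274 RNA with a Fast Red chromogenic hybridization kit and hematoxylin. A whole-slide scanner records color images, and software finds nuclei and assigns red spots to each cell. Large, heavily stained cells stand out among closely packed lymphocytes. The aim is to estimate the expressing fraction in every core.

Rescan the array in the Cy3 channel and count spots there, keeping the color scan for cell outlines. The reason follows from how each image forms.

Transmitted light passes through both dyes, so approximately I = I₀ × T(hematoxylin) × T(red), where T is the fraction transmitted. Over crowded nuclei, T(hematoxylin) is already small, and a tiny red deposit changes I very little. Large deposits in ample cytoplasm remain visible.

If a fraction p of cells carries signal and a fraction m of those is obscured, the software reports p × (1 − m). Counting more cores cannot remove this bias. In fluorescence, however, the precipitate emits against a dark background, so scoring the same cells twice gives an estimate for each cell class:

m = fluorescence-only positives / all fluorescence positives.

Background also emits. Reject diffuse or green-channel signal, and set thresholds that pass under 1% of cells on an identically scanned negative-probe section. Confirm RNA preservation with a positive probe before reporting nondetection.

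Masking has qualitative support in marrow and is only plausible in lymph node, so measure m yourself.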